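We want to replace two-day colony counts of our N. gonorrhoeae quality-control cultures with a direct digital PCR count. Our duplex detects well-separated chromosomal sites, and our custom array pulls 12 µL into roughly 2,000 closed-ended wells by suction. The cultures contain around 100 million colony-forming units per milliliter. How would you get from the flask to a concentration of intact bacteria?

Load the culture first, the PCR mix second, and the oil last. This order matters because the reagents can lyse gonococci. In a conventional premix, released fragments drift apart and cells vanish from the double-positive count. Pipetting the bacteria in at the last moment still exposes them. Once they occupy separate wells, they can burst and still be counted.

Dilute your culture 1,000-fold in fresh Graver-Wade medium and draw in 2.5 µL. Then draw in 8 µL made from 5 µL of 2x master mix plus primers, probes, and water. Seal without delay, heat at 95°C for 10 minutes, and cycle.

Find the fractions of wells lacking target A (qA), target B (qB), and both (q0). Multiply ln[q0/(qA × qB)] by the number of wells and the dilution factor, then divide by the volume of suspension those wells received.

Before retiring the plates, check agreement over a dilution series. Include a quickly premixed sample, because the size of the advantage over that shortcut has not been established.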